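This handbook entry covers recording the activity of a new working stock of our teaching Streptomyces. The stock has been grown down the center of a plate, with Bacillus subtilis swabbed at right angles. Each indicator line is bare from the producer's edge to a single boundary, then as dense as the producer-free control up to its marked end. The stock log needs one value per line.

1. Consider where growth is missing, because a gap reading misleads when an indicator grows close to the producer but falters farther out. These lines have one adjoining clear zone and normal growth thereafter, so the usual reading is adequate.
2. Measure from the producer's edge to the start of Bacillus growth, since that span contains all the visible inhibition.
3. Log that distance in millimeters with the medium and incubation conditions, because both affect zone size. No further scoring is needed.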